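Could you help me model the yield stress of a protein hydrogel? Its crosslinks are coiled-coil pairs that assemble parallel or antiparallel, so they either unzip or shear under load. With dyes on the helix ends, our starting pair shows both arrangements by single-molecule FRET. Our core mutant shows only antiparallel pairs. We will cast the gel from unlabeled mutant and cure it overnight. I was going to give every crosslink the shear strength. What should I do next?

First establish the parallel fraction in your casting material, because the prediction depends on it. An end-mounted dye can destabilize parallel pairing alone. Your starting pair could tolerate that and keep both peaks, while a modest core mutation loses one. Your gel might still contain mostly crosslinks that unzip.

1. Set up single-molecule pulling with tethers at the gel's attachment points and a marker domain on each partner. Keep traces showing both markers, and verify two distinguishable classes whose proportions hold across speeds.
2. Run the mutant with and without dyes. Add both versions of the starting pair if possible, though its dye effect may not transfer to the mutant.
3. For each parallel fraction f, compute f/(1−f). The labeled value divided by the unlabeled value measures the dyes' influence.
4. Vary contact time, since brief encounters may favor whichever pairing forms faster, unlike an overnight cure.
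5. Model the unlabeled fraction f as unzipping and 1−f as shearing.

Meanwhile, simulate from almost no parallel crosslinks up to a large majority, since FRET may undercount them in the starting pair too.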